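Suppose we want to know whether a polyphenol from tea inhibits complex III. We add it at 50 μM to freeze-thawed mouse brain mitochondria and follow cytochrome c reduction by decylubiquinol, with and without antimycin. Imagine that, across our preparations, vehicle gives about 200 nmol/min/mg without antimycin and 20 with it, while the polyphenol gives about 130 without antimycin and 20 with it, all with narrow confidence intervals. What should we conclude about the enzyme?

Now, a polyphenol in a cytochrome c assay should make you look at both rates before you trust their difference. At 50 μM, resveratrol lowers calculated complex III activity in this kind of preparation, apparently because the antimycin-insensitive rate climbs while the total holds up. When a loss comes about that way, you need independent evidence before you can call it inhibition.

So which rate moved in our example? Look at the cuvettes with antimycin. They read 20 with vehicle and 20 with the compound. The background has stayed put, and so it accounts for none of the loss.

We can therefore do the ordinary calculation, total minus insensitive. Vehicle gives 200 − 20 = 180, and the polyphenol gives 130 − 20 = 110. The sensitive rate has dropped by 70, and all 70 comes from the total. A falling total over an unchanged background supports inhibition.

Draw the two measured rates next to their difference so that your reader can see this too, and report inhibition of about 40% at 50 μM.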